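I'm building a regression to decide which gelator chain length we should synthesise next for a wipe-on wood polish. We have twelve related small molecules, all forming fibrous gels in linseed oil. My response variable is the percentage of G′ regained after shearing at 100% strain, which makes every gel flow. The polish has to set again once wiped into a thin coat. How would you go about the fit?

Remeasure the response before fitting. Flow at 100% can leave a network mostly intact, so your model could favour gels that barely heal after wiping.

Take each gel from 100% to 700% in 100% increments, shearing for 3 minutes and recovering for 30 at a shared linear strain. Express recovered G′ as a percentage of the unsheared value. Confirm both extremes on fresh samples with matched timings, checking for slip, then fit the 700% recovery against chain length. That ceiling is provisional, so check whether neighbouring strains change the ranking.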